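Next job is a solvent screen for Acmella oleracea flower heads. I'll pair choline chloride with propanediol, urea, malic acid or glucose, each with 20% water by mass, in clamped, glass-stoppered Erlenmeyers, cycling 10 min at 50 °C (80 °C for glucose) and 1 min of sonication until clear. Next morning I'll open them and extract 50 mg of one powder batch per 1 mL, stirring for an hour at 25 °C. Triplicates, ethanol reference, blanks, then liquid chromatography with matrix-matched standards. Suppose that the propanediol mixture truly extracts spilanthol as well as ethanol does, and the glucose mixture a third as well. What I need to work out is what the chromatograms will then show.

With one powder batch and a fixed ratio of solid to liquid, spilanthol peak area should follow the concentration extracted, provided that the solvents keep their composition and the extracts are measured comparably.

Water loss during heating could thicken the mixtures and slow extraction, especially for glucose at 80 °C. However, the flasks are stoppered and clamped, and are opened only after cooling overnight. Even 100 mL of headspace saturated at 80 °C holds only roughly 30 mg of water, against 4 g in an illustrative 20 g batch, and these mixtures have a lower vapour pressure than pure water. That would shift water content by roughly a tenth of a percentage point, far too little to distort a threefold difference. Swirling before opening returns any condensate.

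The solvents could also affect injection or detector response differently. Matrix-matched standards, diluted and injected like the samples, account for this, while blanks reveal any overlapping solvent peaks. On a reversed-phase column, the polar solvent components should elute well before spilanthol.

The chromatograms should therefore show spilanthol at essentially the same retention time in each extract, with the propanediol peak about equal in area to the ethanol peak and the glucose peak about a third as large at equal dilution. Calibrated yields should be close to 1:1:0.33 for ethanol, propanediol and glucose, and blanks should show no spilanthol. Other plant peaks may vary between solvents, and the supposition does not fix the urea or malic acid results.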